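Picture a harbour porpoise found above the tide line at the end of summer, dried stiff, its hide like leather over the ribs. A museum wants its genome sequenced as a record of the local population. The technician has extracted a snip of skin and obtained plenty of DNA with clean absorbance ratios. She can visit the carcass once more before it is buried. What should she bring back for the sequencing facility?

She should bring back muscle as well as skin. Have her cut deep into the back, below and behind the dorsal fin, bag the muscle, and freeze it at −20 °C with no ethanol. The skin goes into 96% ethanol as a reserve.

Why bother, when the first extract looked so good? Well, chop a rope into a hundred pieces and it weighs the same. Concentration tells you almost nothing about fragment length. That hide has probably been damaged by sun and weather, while the muscle lay sheltered and drying slowed its decay. So skin can give you more DNA, and cleaner DNA, while frozen muscle gives you longer pieces.

The price is a low, erratic yield. She needs enough for several extractions, which ought to make up the shortfall, though that is unproven.

Now, this advice rests on thin evidence from dolphins, and laboratories disagree. She should therefore run both tissues' extracts on a gel before choosing. And because long DNA can belong to microbes, she should sequence shallowly to see how much is porpoise.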